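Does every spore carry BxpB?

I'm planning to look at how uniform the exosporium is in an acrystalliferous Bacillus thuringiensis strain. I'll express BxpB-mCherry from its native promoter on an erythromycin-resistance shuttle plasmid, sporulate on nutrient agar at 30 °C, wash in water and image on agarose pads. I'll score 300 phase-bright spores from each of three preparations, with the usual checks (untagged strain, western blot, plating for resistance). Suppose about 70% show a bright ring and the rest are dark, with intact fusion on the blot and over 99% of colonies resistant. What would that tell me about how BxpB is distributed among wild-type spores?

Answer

Plasmid loss is the obvious suspect, and there is a wrinkle, because the mother cell builds the exosporium while your colonies report what the forespore inherited. But both compartments come from one cell, and the mother cell gets most of its volume. With over 99% resistance, outright loss is a poor explanation for 30% dark spores. Copy number could still vary considerably, since a colony needs only a little plasmid to survive.

Slow mCherry maturation doesn't persuade me either. Oxygen can be scarce inside a lawn, but washing and mounting give the chromophore further opportunity to form. Cleavage is also unlikely to dominate given the intact band, although that band could come entirely from the bright spores, and a fragment released at mother cell lysis would have left with the washes.

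What remains is that you have two pools of BxpB. As described, the chromosomal gene is still there, making untagged protein that competes for places in the basal layer. BxpB has to oligomerize and associate with BclA, and a bulky tag may put it at a disadvantage. Add variable plasmid dosage, and some mother cells could assemble a perfectly normal layer with little fusion in it, discarding the remainder when they lyse. Alternatively, excess fusion could disturb assembly so that the exosporium tears away. Either spore would be dark, phase-bright and resistant, and your untagged control only establishes autofluorescence.

So I would read that result as detectable fusion on 70% of the engineered spores, with no estimate of the wild-type fraction carrying BxpB. Because BxpB is a major structural protein that anchors most of the nap, my fairly confident bet is that nearly every intact wild-type exosporium has it. Before claiming otherwise, stain both the reporter strain and its plasmid-free parent for BclA, which is more accessible to antibodies than the BxpB beneath it. Full BclA rings on the mCherry-dark spores and throughout the parent would point strongly to a reporter artefact.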